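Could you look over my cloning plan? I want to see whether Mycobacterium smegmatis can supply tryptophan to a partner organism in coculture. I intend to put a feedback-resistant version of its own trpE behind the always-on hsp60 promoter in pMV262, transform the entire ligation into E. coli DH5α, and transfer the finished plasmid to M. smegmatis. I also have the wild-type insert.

Keep most of that ligation. In DH5α, pMV262 constructs expressing the feedback-resistant mycobacterial trpE variants Ser67Ala and His170Asn consistently fail to clone. If yours behaves similarly, you would waste everything.

Transform one DH5α batch with small portions of variant, wild-type and vector-only ligations. Compare counts, check orientation, and sequence promoter and insert. Intact variants mean you can continue normally, while failure of both genes calls for troubleshooting. If only wild type succeeds, bypass E. coli. That works for those two variants in M. bovis BCG and, though unproven in your host, comes first: electroporate the saved ligation into M. smegmatis.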